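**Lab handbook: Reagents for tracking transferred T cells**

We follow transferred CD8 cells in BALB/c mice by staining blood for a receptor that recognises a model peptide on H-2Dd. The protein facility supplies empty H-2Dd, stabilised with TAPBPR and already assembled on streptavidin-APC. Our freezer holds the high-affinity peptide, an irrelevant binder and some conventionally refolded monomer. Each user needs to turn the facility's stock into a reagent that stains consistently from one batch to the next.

1. **Start a day early.** Incubate the stock overnight at 4 °C with ten moles of peptide per mole of MHC monomer. Even tight binders displace TAPBPR slowly, and stopping after an hour can mean needing two to three times more reagent. Do not count on warmth or extra peptide as a shortcut.
2. **Block with biotin.** A tenfold molar excess for one hour at room temperature fills spare streptavidin sites.
3. **Wash each specificity separately.** Use about 1,000 volumes of PBS on a 100 kDa spin filter. This clears released TAPBPR, but cannot strip any that is still attached.
4. **Inspect the retentate by SDS-PAGE.** The TAPBPR band at 45–50 kDa should show in a no-peptide control and be missing from your sample. Otherwise, verify peptide binding, load for longer and rewash.
5. **Titrate on cognate cells.** Include refolded and irrelevant tetramers, and use a full dilution series because saturation conceals poor loading. Even good batches may need two to three times the refolded concentration.
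6. **Refrigerate at 4 °C.** Date the tube, since it should be used within three weeks.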